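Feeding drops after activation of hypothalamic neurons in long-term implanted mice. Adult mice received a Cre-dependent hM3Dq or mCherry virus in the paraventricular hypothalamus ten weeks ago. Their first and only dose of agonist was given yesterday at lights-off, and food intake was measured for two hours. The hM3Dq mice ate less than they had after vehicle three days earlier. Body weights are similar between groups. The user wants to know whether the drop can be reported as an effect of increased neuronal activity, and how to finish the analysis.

**Likely cause.** The neurons were activated, and the usual interpretation applies.

A late phenotype becomes suspect when adult neurons have spent weeks without normal inhibition. After deletion of the GABA-A γ2 subunit, for example, cells can look simply overactive at four weeks and be dying by weeks eight to twelve, so that the experiment becomes a lesion. Here the ten weeks were only an expression period. Inhibition was intact throughout, and the drive began with one dose just before a two-hour measurement. Slow degeneration from sustained disinhibition cannot explain that response, so you do not need a staged survival series or a gene replacement line.

**What to do.**

1. Calculate each mouse's change in intake as grams eaten after agonist minus grams eaten after vehicle, using the same two-hour window.
2. Compare that change between the hM3Dq and mCherry groups, with the mouse as the unit of analysis. The mCherry group accounts for effects of the agonist itself and of receiving vehicle first.
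3. Check the spillage records and any video. Sedation, agitation or competing behaviors can reduce eating without reducing appetite.
4. After washout, give both groups a further dose, withhold food, and perfuse about 90 to 120 minutes later. Stain for c-Fos to confirm that the neurons expressing the receptor respond.
5. Map reporter expression in every brain while blind to the feeding data. Exclude missed injections by criteria fixed beforehand, and repeat the comparison on the final set.
6. Report the difference between groups with its confidence interval, along with the dose and time of day.

**Resolution.** If intake falls more in the hM3Dq group and the targeting is correct, report that acute activation of these neurons suppresses feeding. Keep the claim to the hours you measured.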